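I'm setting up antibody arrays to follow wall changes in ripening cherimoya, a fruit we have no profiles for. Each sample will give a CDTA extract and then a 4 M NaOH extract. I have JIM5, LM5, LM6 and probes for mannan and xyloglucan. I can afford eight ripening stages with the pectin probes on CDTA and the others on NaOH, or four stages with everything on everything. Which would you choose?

Start with the full panel on four stages, spanning firm to fully ripe.

CDTA releases pectin more readily in most land plants, but there are exceptions. Spikemoss pectin signals can come mainly from NaOH, and galactan and arabinan peak there in the grass Brachypodium. Ripe mango and banana give more mannan signal in CDTA. For cherimoya these are risks to check, since a polymer turning up in the unprobed extract could look like a loss during ripening.

Compare unsaturated signals from both extracts per equal starting mass. Try LM19 beside JIM5 on the alkali extracts, because JIM5 binding after alkali varies with the material, and use LM19 there if only it binds. Check any surprise by pretreating arrays with rising doses of a polymer-specific enzyme, with buffer controls.

Treat those four stages as your pilot. For later runs, remove an antibody from an extract only if its signal there stays negligible across stages and replicates under your protocol. Otherwise, keep probing both.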